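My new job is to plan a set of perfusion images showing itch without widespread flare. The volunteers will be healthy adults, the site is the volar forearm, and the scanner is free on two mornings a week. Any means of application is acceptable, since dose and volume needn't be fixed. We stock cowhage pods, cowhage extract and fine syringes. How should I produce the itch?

I'd be leaning on an agent's reputation for selectivity, and that can fail when a different route exposes different cells. Cowhage has this weakness. Injected extract gives roughly 14 cm² of flare, probably by reaching deeper mechano-insensitive C-fibres. If I had to inject, I'd order β-alanine or low-dose BAM8-22.

But nothing here calls for a needle. I can use spicules on healthy forearm skin, exactly the conditions in which cowhage is nearly flare-free, with about 1 cm² of local vasodilation.

So I'll do it the ordinary way. I'll take spicules from the pods, record a baseline scan, apply them, and scan again at 1.5 and 3.5 minutes, collecting itch ratings for six minutes.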